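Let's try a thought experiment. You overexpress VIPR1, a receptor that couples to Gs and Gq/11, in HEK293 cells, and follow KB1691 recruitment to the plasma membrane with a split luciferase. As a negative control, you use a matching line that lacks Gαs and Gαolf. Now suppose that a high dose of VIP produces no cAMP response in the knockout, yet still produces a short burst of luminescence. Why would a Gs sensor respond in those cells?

A hurried reader would conclude that some Gs survived the knockout, and would go on to count the entire parental response as Gs. That would assign a signal to the wrong G protein.

In this system, KB1691 also reports a signal that depends on Gq/11 activation, and that signal can persist without Gs. Nb37 does the same. We know the dependence, but the mechanism is unsettled. The sensors may bind Gαq/11 itself, or downstream changes in calcium or lipids may affect the readout. Your burst cannot distinguish those possibilities.

You can remove it without knowing which is right. Give both lines 1 µM YM-254890, a Gq/11 inhibitor, for 30 minutes at 37 °C, and leave it in while you read. Run 0.1% DMSO alongside, and check the block against a known Gq/11 response. Compare full time courses, since a brief burst is easily missed at an endpoint.

If the knockout's burst disappears, conclude that it needs Gq/11 and is independent of Gs. In the parental cells, accept that you also lose any real influence of Gq/11 on Gs, and use the inhibitor trace as your Gs estimate.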